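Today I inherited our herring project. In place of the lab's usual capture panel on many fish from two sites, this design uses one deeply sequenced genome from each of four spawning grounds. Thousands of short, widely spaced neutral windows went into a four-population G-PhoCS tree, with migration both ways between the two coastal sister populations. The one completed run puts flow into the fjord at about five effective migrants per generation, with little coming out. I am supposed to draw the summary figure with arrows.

An arrow into the fjord would claim more than I know. Whole genomes and extra branches still leave me asking G-PhoCS to separate two opposing rates in a pair that may be almost panmictic. Beyond Nm of roughly 1, the sizes of those rates, and which is larger, can depend on the run. I cannot assume that more windows cure this, and evidence for designs like mine is thin.

So I need at least two further chains from fresh seeds. I will convert each separately, taking Nm as M × θ of the destination / 4, and plot every estimate. The weak outward rate deserves as much doubt as the strong inward one.

Next I will simulate this tree with matching sizes, split times and one genome per population. The coastal pair will get one-way or symmetric migration at 0.01, 0.1, 1, 2 and 10 migrants. Repeated fits with our settings will show whether we recover real asymmetry or manufacture it. FST will give an outside check on the mixing.

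Unless reruns and simulations both back the arrow, that pair gets a plain connector labelled "high gene flow, direction unresolved."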